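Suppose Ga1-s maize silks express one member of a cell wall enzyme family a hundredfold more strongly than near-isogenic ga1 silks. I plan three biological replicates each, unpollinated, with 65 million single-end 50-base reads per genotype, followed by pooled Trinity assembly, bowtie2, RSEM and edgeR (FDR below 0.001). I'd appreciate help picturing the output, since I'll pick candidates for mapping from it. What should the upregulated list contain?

Your enzyme should appear at or near the top of the upregulated list, with a log2 fold change of roughly 6.6, possibly as several Trinity isoforms. Expect other entries too, including linked genes carried along in the introgression, transcripts absent or highly diverged in ga1, and perhaps some downstream responses.

With about 22 million reads per replicate, a transcript at even 20 counts per million would give roughly 400 reads in each Ga1-s library against four in ga1. Three reasonably consistent replicates will put that well past your FDR threshold. Pooling the assembly gives both genotypes the same reference, and using unpollinated silks keeps pollen transcripts out.

With 50-base reads and a gene family, could the top hit be a chimera of related genes? To give you a false lead, misassembly would have to create the expression difference or disguise its source. But the excess reads must come from a real transcript, and one that is well covered usually assembles well. Trinity also needs exact matches of about 24 bases to connect sequences, so the likeliest merger is between very close relatives. That could blur which copy is expressed, but would still point you to the right enzyme.

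Rank candidates using RSEM's gene-level counts, favouring those with both a large fold change and high expression in all three Ga1-s replicates. The enzyme should stand out as a leading candidate for mapping.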